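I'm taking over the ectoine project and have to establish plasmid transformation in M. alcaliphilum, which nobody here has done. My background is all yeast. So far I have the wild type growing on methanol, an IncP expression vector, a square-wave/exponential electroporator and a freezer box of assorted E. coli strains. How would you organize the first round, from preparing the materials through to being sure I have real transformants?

I'd electroporate first, since conjugation takes four to five weeks. Prepare the vector in Dam⁺ Dcm⁺ E. coli such as DH10B or TOP10. Avoid JM110, INV110 and BL21, which lack Dcm and may give no colonies, possibly through restriction. Confirm a suitable marker, ideally kanamycin, and check that 100 µg/mL stops your wild type on its usual plates.

Wash mid-log cells in a cold, salt-free solution, compare a few exponential pulse voltages, and try overnight antibiotic-free recovery before selecting. Include a no-DNA control and a proven vector such as pAWP78 from the same host.

For conjugation as backup, confirm oriT and use S17-1, or DH10B plus a pRK2013 helper strain. Make mating agar from your mineral medium with 15% nutrient broth by volume, about 2 g/L NaCl and only 5 mM carbonate buffer, so that E. coli survives. Spread a generous loopful of fresh recipient, grow it overnight, then mix in a similar amount of antibiotic-free donor. Incubate for two days at 30 °C with 0.2% methanol.

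Scrape everything onto selective methanol plates at normal salt and pH 9, which suppresses the donor. Include recipient-only and donor-only controls, bag the plates against drying, and allow one to two weeks.

Restreak several colonies twice before trusting PCR, because input DNA carries over. Real transformants are PCR-positive, give no E. coli growth on LB at 37 °C, and yield plasmid you can rescue into E. coli, much as from yeast. Freeze them in DMSO rather than glycerol.

If nothing grows, mate pAWP78 at a few donor ratios. Then consider a recipient cured of the native plasmid, which seems to compete with IncP vectors. Curing helps conjugation and may help electroporation.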